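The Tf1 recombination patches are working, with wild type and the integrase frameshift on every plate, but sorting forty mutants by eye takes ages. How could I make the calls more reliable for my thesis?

I'd photograph the plates and measure the patches in Fiji, then confirm the important calls with colony counts. Fix the camera position, lighting, exposure and incubation time, and image before the wild type becomes confluent. Patch on a printed grid so that one macro can measure background-subtracted intensity at every position.

Use four independent transformants per mutant, with coded names and shuffled positions, on three separate days. Express each patch relative to wild type on its own plate, and photograph the plate before G418 selection too, so that poor growth isn't mistaken for poor recombination. Add a protease frameshift or reverse transcriptase mutant to define the background without cDNA.

Set your cutoffs from the spread of the controls before decoding the names. Three classes are enough: like wild type, reduced and near background. Keep the integrase frameshift as a landmark, but don't treat matching it as proof of normal cDNA. Your mutants still make integrase, which raises recombination even without catalysing integration, so a partial cDNA defect can still clear that bar.

Patches can hide two- to fourfold reductions. For borderline mutants and those your thesis depends on, induce in liquid without thiamine, plate dilutions with and without G418, and calculate resistant colonies per viable cell, aiming for 30 to 300 colonies per plate. Include two or three integrase active-site mutants that make stable protein, and set the count cutoff slightly below their mean, which is the level expected when only integration fails. Fivefold spot dilutions are a quicker alternative if you only need a ranking. Before calling anything integration defective, check its Gag and integrase by immunoblot and its cDNA by Southern blot, and compare the frameshift reporter in mutant and wild-type hosts to measure recombination alone.

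In the thesis, plot every transformant with the cutoffs marked, and run statistics on the daily means. Try the macro first on a few plates you have already scored, since disagreements quickly expose glare, smears and uneven replica transfer.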